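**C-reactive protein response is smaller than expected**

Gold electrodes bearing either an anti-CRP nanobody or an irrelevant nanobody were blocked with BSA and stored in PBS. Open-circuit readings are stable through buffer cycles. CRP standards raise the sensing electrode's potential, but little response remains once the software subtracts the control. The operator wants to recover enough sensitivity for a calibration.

Condition all electrodes, sensing and control, overnight at 4 °C in 10 nM lysozyme in 1× PBS, then rinse and record new baselines. Even with BSA blocking, proteins that rinse away can push the control's potential upward, so subtraction removes real signal. Protein-free cycles never show this. Support for the fix is limited, so view each channel separately across your standards. The control should stay within blank noise while the sensing electrode still responds. If lysozyme interferes, as it may with acidic targets like CRP, try other dilute protein blockers.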